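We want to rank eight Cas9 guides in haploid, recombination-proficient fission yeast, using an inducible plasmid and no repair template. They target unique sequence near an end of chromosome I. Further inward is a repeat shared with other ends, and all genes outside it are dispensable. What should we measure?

Counting survivors would make detection depend on what happens after the activity, and such readouts overlook real positives. Staining similarly misses the copper pump ATP7A when it is present but too dispersed to see.

Your cuts would register only if lethal, so efficient guides could rank as failures. Near chromosome II's right end, almost every broken chromosome heals: degradation reaches a repeat about 19 kb inward, and recombination supplies a new end. I suspect the same at your site, though that needs checking.

Place a marker beyond all eight targets, induce without selecting for it, then recover and replica-plate colonies. Score PCR-confirmed loss above uninduced background. Pilot this against early quantitative PCR across the targets, which should show whether marker loss tracks cutting.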